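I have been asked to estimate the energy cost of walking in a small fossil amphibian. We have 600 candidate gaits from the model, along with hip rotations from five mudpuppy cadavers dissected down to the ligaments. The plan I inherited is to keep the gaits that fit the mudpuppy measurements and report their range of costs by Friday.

The costs depend on which gaits survive, so the filter comes first. Stripping muscle frees a joint, yet five carcasses still give me no ceiling on living motion. Ordinary walking can overshoot such limits by roughly 20°, and specimens can disagree by twice that. I could discard the realistic gaits before costing any.

My best reference would be the poses a living analogue uses throughout its stride, so I will look for biplanar X-ray recordings. Those would also let me check the overshoot, whose size rests on little evidence.

Meanwhile, I will list each hip's endpoints with their accompanying rotations, and check sampling and stopping torque there. For each outlying pose A, I will find the smallest arccos((trace(AᵀB) − 1)/2) over the sampled rotation matrices B. Measuring each mudpuppy against the other four gives me a scale for those distances.

Gaits with comparable excesses stay as unconfirmed candidates. Those requiring overlapping bones, dislocation or wildly implausible angles go. Friday's report will give costs under both measured and widened limits.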